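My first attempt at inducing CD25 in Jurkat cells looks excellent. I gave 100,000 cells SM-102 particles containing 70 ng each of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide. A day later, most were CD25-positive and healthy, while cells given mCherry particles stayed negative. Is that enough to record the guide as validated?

CD25 staining like this can come from guided activation or from excess MPH acting without a targeting guide. Your mCherry control cannot distinguish them, so the result is inconclusive.

Restart near 80 ng dCas9-VP64, 0.6 ng MPH and 100 ng guide, packaged separately. That ratio is only lightly tested, so vary MPH alone from 0.1 to 100 ng, plus zero, always alongside a scrambled MS2-loop guide. Use the least MPH that gives nearly the widest gap in percentage positive while scrambled cells resemble untreated ones. That gap is what validates your guide.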